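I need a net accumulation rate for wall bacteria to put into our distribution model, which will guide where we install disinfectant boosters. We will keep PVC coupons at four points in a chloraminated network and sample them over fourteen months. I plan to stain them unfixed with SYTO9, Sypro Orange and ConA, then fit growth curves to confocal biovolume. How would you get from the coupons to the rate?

Fit the rate to cell counts, with ATP alongside. Biovolume can level off while cells keep increasing, so your model could assign almost no accumulation to a heavily colonised site.

This is known for your stains on PVC in one chloraminated supply, mostly at high biomass, where large clusters can look hollow. Treat it as a risk in your network. The cause is unsettled: dye may not reach the interiors, or matrix may really trail the cells.

1. Divide each coupon and measure the area of the piece destined for counting.
2. Sonicate that piece for 3 minutes in 50 mL of filtered, dechlorinated tap water. Scrape it and rinse with 10 mL. Sonicate the scraper for 1 minute in 5 mL, and combine all three liquids.
3. Measure intracellular ATP, and count total and intact cells by flow cytometry. Multiply each concentration by 65 mL and divide by the area. Keep handling constant, as lysis, poor dispersal and extracellular DNA can bias the results.
4. Stain and image the other piece, dropping the bottom slices that glow on identically stained sterile PVC. View the biggest clusters in vertical section. If they are solid to the base, ordinary voxel counting gives stained volume.
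5. If they are hollow, image two stained pieces. Restain one with stronger dye for longer than the usual 10–20 minutes, leaving the other in buffer. Rinse well and revisit the same clusters at fixed, unsaturated settings. Compare core-to-rim brightness in each channel at equal depth.
6. Brightening confined to restained cores means staining was incomplete, although matrix could also lag. Try the stronger protocol and confirm that cores fill. If they remain dark, the cause is unresolved, so give biovolume with and without interiors.

For each site and interval, calculate the net specific rate as ln(N₂/N₁)/(t₂ − t₁), where N is intact cells per square centimetre. Compare its trend with total counts and ATP, and enter the count-based rate in the model.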